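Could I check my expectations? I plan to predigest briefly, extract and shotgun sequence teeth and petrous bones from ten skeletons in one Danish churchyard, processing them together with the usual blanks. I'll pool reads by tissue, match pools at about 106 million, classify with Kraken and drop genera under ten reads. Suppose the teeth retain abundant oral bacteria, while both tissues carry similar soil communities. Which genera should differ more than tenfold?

With similar soil communities in both tissues, the large differences should come from organisms that lived in the mouth and had little access to the petrous bone. I do wonder about matching on total reads, since petrous bone often yields more human DNA, leaving fewer reads for microbes. But if the petrous pool were, say, 50% human and the teeth 10%, that would shift the soil genera by less than twofold. To reach tenfold, the petrous pool would need to be over 90% human, which is unlikely across ten churchyard skeletons. Abundant oral genera should give thousands of reads or more in the teeth, so they will easily clear your cutoff, even if their petrous counts are near zero.

Soil genera such as Streptomyces should therefore stay within a few fold, apart from occasional noisy ratios near the cutoff. The convincing differences above tenfold should be oral genera enriched in the teeth, most likely Streptococcus, Actinomyces, Tannerella, Porphyromonas, Treponema, Fusobacterium and Prevotella, with the exact list depending on these people's oral health.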